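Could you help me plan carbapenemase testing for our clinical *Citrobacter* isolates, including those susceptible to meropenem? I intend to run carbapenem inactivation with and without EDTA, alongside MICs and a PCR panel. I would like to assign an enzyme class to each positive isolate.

If both inactivation tests are positive without a metallo-β-lactamase (MBL) gene, leave the class unconfirmed. *C. sedlakii* carrying extra SED-1 gene copies can mimic an MBL: at heavy inoculum, weak serine activity exhausts the disk. Why EDTA widens the zone is unsettled. However, real MBLs can also escape PCR and test susceptible to carbapenems and ceftazidime-avibactam.

Rerun inactivation using imipenem and imipenem-relebactam in separate tubes, judging against KPC, NDM and negative controls. Even a partly restored zone favors a serine enzyme, without excluding serine carbapenemases. Keep precautions throughout, and sequence whatever remains unresolved.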